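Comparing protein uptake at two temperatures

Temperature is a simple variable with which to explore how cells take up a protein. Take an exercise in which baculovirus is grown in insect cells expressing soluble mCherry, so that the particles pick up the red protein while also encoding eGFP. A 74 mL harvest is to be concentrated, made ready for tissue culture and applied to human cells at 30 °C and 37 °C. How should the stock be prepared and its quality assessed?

The two signals arise separately. Early red fluorescence comes from protein carried in with the virus, whereas green comes from a gene expressed after entry. Handling can therefore harm one and spare the other. Filtering concentrated, mCherry-loaded baculovirus severely reduces protein delivery while barely lowering the eGFP titre, so a conventionally finished stock passes its titration yet serves this exercise poorly.

Place the only filtration before concentration. Clarify the harvest at 4,000 × g for 10 minutes and pass the dilute supernatant through 0.45 µm PVDF. Centrifuge portions of 35–38 mL at 80,000 × g for 90 minutes, then resuspend each pellet in 1 mL of ice-cold sterile PBS, pH 7.4. Such stocks deliver both protein and DNA well. Aseptic technique is essential because there is no later barrier to contamination.

Assess quality by flow cytometry at each signal's peak, which is 4–8 hours for mCherry and 24 hours for eGFP under normal culture conditions. For the temperature comparison, pool the two resuspended pellets and give both sets of cells equal volumes, unfiltered.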